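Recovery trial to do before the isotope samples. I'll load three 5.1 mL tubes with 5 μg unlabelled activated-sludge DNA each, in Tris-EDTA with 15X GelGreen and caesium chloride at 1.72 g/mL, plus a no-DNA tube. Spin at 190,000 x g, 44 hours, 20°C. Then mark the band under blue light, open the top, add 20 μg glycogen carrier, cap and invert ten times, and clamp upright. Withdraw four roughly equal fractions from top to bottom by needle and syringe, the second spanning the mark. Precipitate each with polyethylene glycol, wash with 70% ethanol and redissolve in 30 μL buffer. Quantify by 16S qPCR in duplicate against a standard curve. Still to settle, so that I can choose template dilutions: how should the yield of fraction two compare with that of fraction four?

Fractions two and four should give about the same yield. Inverting the tube ten times after the spin mixes the caesium chloride gradient and disperses the band. The mark will show only where the DNA used to be, and the gradient will not re-form on standing.

As written, each fraction of about 1.3 mL will hold a quarter of the DNA, roughly 1.25 μg. In 30 μL, that is at most about 40 ng/μL, or roughly 20 to 35 ng/μL with ordinary precipitation losses. All four would need the same template dilutions; 1:100 and 1:1,000 are sensible starting points, with the pair also checking for inhibition. Fractions from the no-DNA tube should stay near background.

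This would measure overall recovery but say nothing about recovering a band, and the same step would remix heavy and light DNA in the isotope samples.

Change the order: mark the band, keep the tube upright and undisturbed, withdraw the fractions, and only then add 20 μg glycogen to each and mix with polyethylene glycol. Check each fraction's refractive index before adding anything to confirm that the gradient survived.

With that change, fraction two should contain most of the DNA, up to about 170 ng/μL, and fraction four far less. Start with 1:1,000 and 1:10,000 for fraction two, and 1:10 and 1:100 for fraction four.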